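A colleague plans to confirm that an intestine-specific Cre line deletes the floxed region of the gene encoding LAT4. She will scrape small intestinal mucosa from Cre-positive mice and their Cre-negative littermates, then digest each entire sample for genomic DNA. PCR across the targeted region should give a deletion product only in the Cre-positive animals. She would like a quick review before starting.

This plan is sound. Had she wanted to show loss of LAT4 by Western blot, I would have recommended washed villi, released in cold EDTA with inhibitors, since the transporter can be too degraded to blot even in scrapings from normal mice. Here, however, the scrapings supply only DNA. Whether the protein survives has no bearing on whether PCR detects the deleted allele, so the longer preparation is unnecessary. She should go ahead with scraping and run the PCR alongside her littermate controls.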